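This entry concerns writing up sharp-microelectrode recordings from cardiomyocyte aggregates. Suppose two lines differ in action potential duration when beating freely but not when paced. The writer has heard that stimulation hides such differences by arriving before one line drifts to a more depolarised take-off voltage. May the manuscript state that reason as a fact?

1. Present it as a possible explanation. Even in the patched immature KCNH2-variant clusters where the effect is known, it is only likely, and paced recordings may simply be insensitive.
2. Report spontaneous duration, take-off potential and upstroke velocity, allowing for cycle length, because the explanation predicts different starting voltages.
3. Record the same aggregates unpaced and near 1 Hz, giving the fraction captured, and test whether the gap shrinks. Clear shrinkage implicates pacing without proving the mechanism.
4. State the measured durations as findings, and keep the voltage explanation as an interpretation.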